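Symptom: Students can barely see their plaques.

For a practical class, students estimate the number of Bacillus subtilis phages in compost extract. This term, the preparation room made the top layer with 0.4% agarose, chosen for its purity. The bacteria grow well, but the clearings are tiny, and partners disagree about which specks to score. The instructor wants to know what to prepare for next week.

Replace the agarose with plain bacteriological agar at 3 g per liter of broth (0.3%). Despite its purity, dilute agarose can cut plaque width by half or more relative to matching agar, and it can lower counts too. Its stronger gel probably hinders phage spread. Avoid falling back on standard 0.5-0.75% top agar, which can miss most of the plaques. Your phages may respond differently, so before class, plate the same extract in 0.2%, 0.3% and 0.5% agar. Keep 0.3% if going softer brings no further rise in the count.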